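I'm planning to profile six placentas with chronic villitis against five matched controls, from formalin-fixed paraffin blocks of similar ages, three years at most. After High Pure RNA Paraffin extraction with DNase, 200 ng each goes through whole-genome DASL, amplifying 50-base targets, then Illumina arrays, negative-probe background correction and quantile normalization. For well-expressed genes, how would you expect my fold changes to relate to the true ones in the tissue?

What produces the signal here? Oligonucleotides anneal to a short stretch of cDNA, are joined and amplified, and then light up an array probe. I therefore need only about 50 usable bases at each target. Formalin and storage fragment and modify RNA, but blocks up to three years old usually yield pieces of roughly 100–200 bases or more. Fragments would have to approach the target length, or be consistently worse in one group, to overturn the comparison. With similar block ages, 200 ng of input and abundant transcripts, I expect plenty of template and losses that mostly cancel in the ratio.

If there were no real expression difference, could something else create one? Genomic DNA can supply the same short targets, but after DNase it should contribute little beside a well-expressed transcript, and the same goes for nonspecific background. I would see ratios scattered around one. Infiltrating T cells and macrophages will raise immune transcripts, but that is a real change in the tissue, even if expression per cell stays constant.

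Could a real difference be hidden? Amplification and hybridization lose proportionality at high signal, and quantile normalization can trim the extremes. That usually shrinks differences without reversing them, and should erase them only for probes near saturation.

For well-expressed genes, I would expect your fold changes to track the true ones in the sampled tissue in direction and broadly in rank, with more scatter than frozen tissue would give and some compression, particularly of large changes. I would treat the magnitudes as approximate and use short-amplicon RT-qPCR wherever an exact value matters.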